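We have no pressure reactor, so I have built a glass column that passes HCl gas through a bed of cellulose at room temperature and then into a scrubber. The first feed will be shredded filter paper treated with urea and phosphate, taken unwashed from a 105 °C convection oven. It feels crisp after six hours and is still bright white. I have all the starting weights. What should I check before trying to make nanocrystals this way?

Check that the urea has finished decomposing. Crisp, white paper can still be undercured, and HCl will blacken it irreversibly within moments in a column too.

Leave it in the vented oven and log its mass until the loss nearly ceases, close to the starting dry solids minus the urea. Wait through the slow tail after the steady decline, since unstable byproducts must also go. Budget two to three days. Your geometry may shift that time, so run a spatula tip of feed first, and prolong heating if it blackens.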